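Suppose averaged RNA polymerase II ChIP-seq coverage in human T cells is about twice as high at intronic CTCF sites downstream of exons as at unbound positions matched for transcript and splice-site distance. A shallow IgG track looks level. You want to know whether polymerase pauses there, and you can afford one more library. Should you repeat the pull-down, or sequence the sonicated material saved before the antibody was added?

Dividing site coverage by control coverage treats the starting DNA as uniform, and repeating the pull-down would repeat that error.

Let R be a position's representation in the starting chromatin and E its recovery during immunoprecipitation. With depth constants a and b, the expected non-duplicate counts are:

ChIP = aRE, and input = bR.

For test sites t and controls c, it follows that:

ChIP(t)/ChIP(c) = [R(t)/R(c)] × [E(t)/E(c)].

At these sites in human cells, the first factor is about two to three. Why is unsettled, but it is enough to explain your bump, and shallow IgG can miss it. Input measures that factor directly, giving:

[ChIP(t)/input(t)] / [ChIP(c)/input(c)] = E(t)/E(c).

Plot each library separately, then calculate this quantity in each bin. A value near one means no detectable enrichment beyond input. A higher value is suspect if input merely dips. Because E also includes nonspecific recovery, a pausing claim still needs independent support from a coincident sense-strand GRO-seq peak.

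Spend the library on the saved material, using the same protocol and a similar depth.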